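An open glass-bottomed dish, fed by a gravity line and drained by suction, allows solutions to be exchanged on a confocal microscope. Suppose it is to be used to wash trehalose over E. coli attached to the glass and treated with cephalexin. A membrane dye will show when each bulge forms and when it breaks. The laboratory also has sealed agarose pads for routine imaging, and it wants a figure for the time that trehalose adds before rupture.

Run the dish without trehalose first, keeping the cephalexin, dye, attachment procedure, flow rate and reservoir changeover exactly as they will be for the treatment. This flow-only run supplies the baseline. Subtract its average bulge lifetime from the average with trehalose to obtain the delay due to the sugar.

A sealed pad differs from the dish in handling as well as in trehalose, so comparing those two cannot isolate the sugar. Perfusion devices are known to give longer average lifetimes than pads, with no protectant present, for strain MG1655 in LB containing 50 μg/mL cephalexin at 37°C. This probably happens because moving liquid detaches some bulges, which then persist without enlarging. A gravity feed may seem mild, but no flow rate has been established as gentle enough to avoid the effect.

Where lifetimes in the dish run long, a first analysis to try is treating detachment as an outcome in itself, since a free bulge's survival measures something different from its parent's survival. Note each separation and tabulate the detached fraction with the lifetimes. Schedule a trehalose-free dish in every imaging session.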